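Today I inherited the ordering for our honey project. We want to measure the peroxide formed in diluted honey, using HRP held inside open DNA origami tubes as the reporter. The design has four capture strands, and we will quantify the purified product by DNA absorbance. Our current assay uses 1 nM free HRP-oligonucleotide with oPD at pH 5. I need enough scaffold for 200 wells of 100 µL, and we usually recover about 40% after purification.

Swapping mole for mole would mean 20 pmol of tubes, but that assumes each tube works like one free enzyme. Absorbance includes empty tubes, and confinement might change the rate. Even with four capture strands, I could get only a fifth of the activity with oPD, and less if we switch to TMB. Then again, well-loaded closed cages can turn over nine or ten times faster than free HRP with ABTS at pH 7.5. Labs get conflicting results for untested reasons, so I need my own number.

I'll make small independent loadings and try 0.1, 0.3, 1, 5, 10, 20 and 40 nM in our honey assay mixture. The reference will be 1 nM conjugate plus origami unable to capture it. Tubes without capture strands will also go through loading and purification to reveal enzyme carryover.

From blank-corrected initial slopes, I'll calculate r = (slope per nM origami)/(slope per nM conjugate). Our working concentration is then 1 nM/r.

If purchasing cannot wait, a provisional r of 0.2 means 100 pmol of tubes, or 250 pmol of scaffold before pilots and repeats. The measured ratio will replace that guess.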